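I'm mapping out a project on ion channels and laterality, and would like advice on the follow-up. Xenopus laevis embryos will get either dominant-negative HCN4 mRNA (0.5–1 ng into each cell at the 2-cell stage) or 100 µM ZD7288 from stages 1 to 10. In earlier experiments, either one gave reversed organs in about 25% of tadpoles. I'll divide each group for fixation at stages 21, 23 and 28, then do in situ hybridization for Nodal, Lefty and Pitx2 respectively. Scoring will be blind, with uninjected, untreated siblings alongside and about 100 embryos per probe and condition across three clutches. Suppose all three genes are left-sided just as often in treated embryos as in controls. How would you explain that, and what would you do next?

The most likely explanation would be that HCN4 disruption alters organ position downstream of, or in parallel with, left-sided Nodal, Lefty and Pitx2 expression. I would next test that separation in individual animals.

Could you simply have missed a change because most treated embryos develop normally? If misplaced expression caused the reversals, left-sided staining should fall by roughly 20–25 percentage points. With 100 embryos per group, the standard error of that difference is roughly 5 points, so you would be very unlikely to miss it for all three probes under both treatments. Your stages also suit the genes, and agreement between a drug and a dominant negative argues against a quirk of either. Raise some siblings from each treated group to stage 45 to confirm the usual reversal rate in these clutches.

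The result is biologically reasonable because these genes supply a directional cue, which the heart and gut must still turn into asymmetric cell movement and growth. An early change in membrane voltage could leave lasting cytoskeletal or chromatin changes that disturb this response, or it could upset a separate cue. Normal sidedness would not distinguish those possibilities, nor establish that expression has its normal strength and duration.

To follow up, I would use a live Pitx2 reporter, record the side of expression in each embryo, and raise it individually for organ scoring. Reversed organs in animals with left-sided signal would demonstrate the separation directly. Then examine later Pitx2 expression in the heart and gut, along with cell shape and actomyosin organization as looping begins. Loss of Pitx2 there would suggest failed maintenance, while persistence would point to a faulty response or a parallel pathway. Finally, image membrane voltage before stage 10 and try rescue with wild-type HCN4 or another channel that restores the voltage, to connect the electrical change to the anatomy.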